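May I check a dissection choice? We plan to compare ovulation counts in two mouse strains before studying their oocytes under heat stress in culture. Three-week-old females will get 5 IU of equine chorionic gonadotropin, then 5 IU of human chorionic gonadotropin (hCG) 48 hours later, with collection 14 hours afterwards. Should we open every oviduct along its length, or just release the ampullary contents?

Counting once at a place that things pass through is risky if some could have left already. That arises in cycling mice stressed on proestrus. Some apparently ovulate early, so despite flat evening luteinizing hormone and empty ampullae, a complete search finds oocytes further down.

That error requires ovulation well ahead of the assumed time. In your immature females, the hCG injection sets the time, at roughly twelve hours afterwards, and the heat comes only in the dish. Fourteen hours is within the standard window for ampullary collection.

Just tear each swollen ampulla, release the cumulus masses, and count the oocytes from both sides.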